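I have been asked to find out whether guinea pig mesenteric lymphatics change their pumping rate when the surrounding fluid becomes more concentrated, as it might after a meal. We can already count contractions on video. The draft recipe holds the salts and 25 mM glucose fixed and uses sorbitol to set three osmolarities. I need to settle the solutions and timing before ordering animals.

Lymphatic rhythm responds to the identity of a solute as well as to osmolarity. In rat diaphragm, exchanging 33 mM glucose for sorbitol roughly halves the rate with osmolarity unchanged. Our draft could therefore mistake a sorbitol dose response for an osmotic one.

The glucose worries me too, since this much can suppress mouse popliteal vessels. I will first compare 25 mM with about 5 mM and adopt a level that does not slow pumping.

From that base I will make every solution with mannitol, adding roughly 1 mM per mOsm needed and checking by osmometer.

Mannitol with 16.5 mM glucose keeps rat diaphragm vessels reliable for only about 20 minutes, and I cannot assume even that for guinea pigs. I will record 5 minutes in non-suppressive glucose-only buffer, switch to an equally concentrated mannitol control for 20, and compare with unswitched vessels. Baseline and challenge must both fit within the time they agree. Equilibration will happen in glucose-only buffer so that it spends none of that allowance.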